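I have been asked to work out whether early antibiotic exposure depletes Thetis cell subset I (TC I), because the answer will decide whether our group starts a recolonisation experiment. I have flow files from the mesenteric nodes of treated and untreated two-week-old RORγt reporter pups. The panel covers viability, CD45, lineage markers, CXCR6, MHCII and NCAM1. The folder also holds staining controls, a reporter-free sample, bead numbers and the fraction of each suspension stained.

The decision rests on total cell numbers, so I must keep RORγt out of my gating. TC I have the least RORγt of any Thetis subset, and I would expect a reporter gate to lose nearly half of them here. If antibiotics merely dimmed the reporter, I could recommend a whole experiment to reverse a depletion that never happened.

Requesting RORγt-Cre fate mapping would not help much, as most reporter-negative TC I stay unlabelled. Antibody staining is unlikely to rescue such low expression. PRDM16 is low or absent, CD11c varies, and AIRE is shared with TC III.

I will work through each file in this order.

1. I will select live, single CD45+ cells.
2. I will exclude anything positive for TCRβ, TCRγδ, CD19, B220, NK1.1, CD88 or Ly6C, or high for Siglec-F.
3. I will keep CXCR6− events, removing lymphoid tissue inducer cells.
4. I will take MHCII-high cells, back-gating reporter-positive TC I only to guide that boundary.
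5. I will set NCAM1 positivity with the fluorescence-minus-one control to leave out conventional dendritic cells, and count the entire positive gate.

Each pup's total is gated events × (beads added ÷ beads acquired) ÷ fraction stained.

Next I will view the reporter inside that gate, taking its threshold from the reporter-free sample. Untreated pups should be about half positive or slightly more. If almost everything is positive, I will look for an inherited RORγt gate upstream.

My table will give the total and both reporter fractions per animal. Doubling the positive count would assume that treatment leaves expression unchanged, which I do not know.

The expected fraction comes from one reporter, age and site, so the gate needs validating if treatment caused inflammation. AIRE staining in fresh samples would support the negative cells' identity, and sorting and sequencing would be stronger. I will recommend recolonisation on grounds of depletion only if the totals fall.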